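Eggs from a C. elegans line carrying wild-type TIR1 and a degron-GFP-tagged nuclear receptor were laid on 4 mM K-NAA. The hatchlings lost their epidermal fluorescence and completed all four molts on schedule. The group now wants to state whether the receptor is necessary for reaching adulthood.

Most people would take another image to confirm depletion, then call the receptor dispensable. But images reflect visible protein in the cells examined, whereas growth depends on whatever remains where it is needed. Matching GFP loss can thus accompany arrest on IAA and adulthood on K-NAA, and neither auxin always acts more strongly. It follows that each needs its own test. Grow the line separately on 4 mM IAA and 4 mM K-NAA, against matched ethanol and plain plates respectively. Accept a negative only if both deplete the receptor and leave development normal.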